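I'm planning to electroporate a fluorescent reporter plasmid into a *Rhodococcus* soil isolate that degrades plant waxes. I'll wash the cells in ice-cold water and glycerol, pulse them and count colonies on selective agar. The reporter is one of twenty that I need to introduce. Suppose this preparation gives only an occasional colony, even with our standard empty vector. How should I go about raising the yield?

Test the wash temperature first. Freshly prepared *Nocardia cholesterolicum* NRRL 5767 gives many more transformants after room-temperature washes than after ice-cold ones, although the two have not been run side by side and other preparation differences may contribute. Your isolate needs its own test, whether or not it clumps.

1. Divide one culture equally. Wash half in ice-cold solutions and half in the same solutions at room temperature.
2. Resuspend both in the same final volume. Do not match them by optical density, which clumps distort.
3. Give both the same final chilling, DNA, pulse and recovery, and include a no-DNA control for each.
4. Count colonies and confirm several from each half by PCR.
5. Repeat with independent cultures.

Ignore which suspension looks smoother, because you need cells that carry the plasmid. If both yields remain poor, temperature could still matter, but check the DNA, growth stage, pulse and selection next. Move your twenty reporters to room-temperature washes only if those washes consistently give more confirmed transformants.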